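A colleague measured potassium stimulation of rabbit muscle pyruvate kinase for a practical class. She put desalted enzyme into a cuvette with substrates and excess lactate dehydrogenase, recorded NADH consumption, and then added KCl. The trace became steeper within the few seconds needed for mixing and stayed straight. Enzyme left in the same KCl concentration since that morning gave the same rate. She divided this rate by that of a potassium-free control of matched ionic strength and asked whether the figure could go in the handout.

The figure can go in. The question for a reviewer is whether the stimulated rate was recorded after the enzyme had finished responding, since a large dose of activator does not guarantee a quick response.

Trypanosoma brucei S-adenosylmethionine decarboxylase shows when this matters. After storage without putrescine, it appears to activate slowly even at millimolar levels, so an immediate assay risks a low answer. For that enzyme, samples with and without putrescine should spend about two hours at 37°C before receiving substrate.

Her pyruvate kinase, however, ran just as fast after seconds in potassium as after hours. Together with the straight trace, that shows the response was complete within the mixing time. A long warm incubation would add nothing and could cost some activity.

She should keep her procedure, subtract the enzyme-free drift from both slopes, and divide the potassium rate by the control rate as she intended. The handout should give the temperature and the potassium and substrate concentrations alongside the ratio.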